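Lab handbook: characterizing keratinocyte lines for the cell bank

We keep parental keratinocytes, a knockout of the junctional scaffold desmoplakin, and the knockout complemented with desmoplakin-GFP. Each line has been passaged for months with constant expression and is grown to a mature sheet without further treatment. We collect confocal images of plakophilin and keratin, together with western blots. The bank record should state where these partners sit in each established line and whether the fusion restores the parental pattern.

A matched comparison at one endpoint is sufficient. Closely spaced sampling and distance profiles become necessary when a scaffold is abruptly pulled from existing complexes, which can briefly dislodge partners even beside untagged protein. These lines have constant expression and nothing is being extracted, so their settled state is the thing to record.

1. Grow all three lines to the same density with equal time in calcium, because junction maturity affects staining.

2. Fix, stain and image them together with identical settings, so that intensities are comparable.

3. Subtract background, divide border plakophilin intensity by cytoplasmic intensity, and score whether keratin reaches the borders. These measures describe partner location and filament attachment.

4. Average within each independent culture, since cells sharing a coverslip are not separate replicates.

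5. Check partner abundance on the blots, to distinguish reduced amounts from altered location.

6. Record rescue if the complemented line matches the parent where the knockout differs. Label the result as steady-state localization, because that is the condition measured.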